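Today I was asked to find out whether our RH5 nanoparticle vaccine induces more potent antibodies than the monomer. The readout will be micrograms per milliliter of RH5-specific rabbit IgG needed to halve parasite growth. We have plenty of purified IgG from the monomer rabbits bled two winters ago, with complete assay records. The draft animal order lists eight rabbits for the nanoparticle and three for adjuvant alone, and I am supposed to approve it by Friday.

This order needs monomer rabbits too. Even after normalizing to specific IgG, the same vaccine can give EC50s two- to threefold apart in different cohorts, and rerunning old IgG would carry that gap into my answer. Evidence for this is sparse, so I will check it here. I will randomize one delivery across all three arms, immunize them concurrently and compare vaccines within that batch. If the frozen IgG misses its recorded values, I will suspect drift or damage. If it matches them but differs from fresh monomer IgG, I will suspect cohort or lot.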